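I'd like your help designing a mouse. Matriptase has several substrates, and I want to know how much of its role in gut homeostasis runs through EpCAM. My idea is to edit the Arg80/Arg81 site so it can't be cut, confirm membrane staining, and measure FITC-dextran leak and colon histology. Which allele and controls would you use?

Make R80Q or R80L. The customary double-alanine edit stains normally but gives null-like mice that die at two to three weeks, so you could easily overstate the role of cleavage. Single mutants resist most excess cutting and develop milder, later disease. Follow survival, and compare leak and histology at about three weeks with wild-type littermates, EpCAM knockouts and intestinal matriptase knockouts. Blot gut tissue for residual cleavage. Expect a leak matching the matriptase knockout, though that alone won't prove one mechanism. Keep the line only if it clearly differs from the EpCAM knockout.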